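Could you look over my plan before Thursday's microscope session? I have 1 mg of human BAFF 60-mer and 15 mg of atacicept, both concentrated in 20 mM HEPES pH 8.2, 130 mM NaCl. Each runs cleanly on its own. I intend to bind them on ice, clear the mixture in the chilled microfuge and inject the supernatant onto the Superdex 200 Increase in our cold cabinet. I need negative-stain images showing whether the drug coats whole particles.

Images like these come from whatever survives the spin and the column, and your plan may leave only free atacicept. The complex precipitates almost entirely on ice. It looks hopelessly crosslinked, yet dissolves into coated particles at room temperature.

Move the column, buffer and fraction collector onto the bench on Wednesday. Combine your BAFF with 10–11 mg of atacicept in about 330 µl, and check that a few microliters cloud on ice and clear when warmed. If so, ice the rest for an hour and spin briefly at 4°C. Save the pellet, and hold the supernatant until you have checked it for BAFF.

Dissolve the pellet in your buffer at room temperature and never chill it again, even for a clarifying spin. Run the column at 0.6 ml/min, take the early peak and verify both proteins by SDS-PAGE. Stain at about 20 µg/ml with 2% uranyl formate.

Imaging experience with this preparation is limited, so include bare BAFF and look for an increase from roughly 220 to 340 Å. Try dilution, more receptor or a monovalent binder only if warming fails.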